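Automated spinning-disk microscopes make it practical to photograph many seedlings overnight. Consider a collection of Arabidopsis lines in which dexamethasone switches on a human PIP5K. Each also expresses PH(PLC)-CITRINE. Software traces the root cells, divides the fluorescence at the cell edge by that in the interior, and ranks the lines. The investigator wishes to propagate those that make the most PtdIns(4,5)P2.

This ranking can reject excellent lines, because in these roots the probe can remain cytosolic despite a massive rise in the lipid. Automation cannot recover a response that never occurs. Instead, label induced and mock seedlings of every line and the parent with ³²P-orthophosphate, in triplicate, and quantify the lipids after thin-layer chromatography. Propagate lines with parent-like mock levels whose PtdInsP2 share of labeled phospholipid and PtdInsP2/PtdInsP ratio rise reproducibly beyond the parent's response. Use the microscope for supporting evidence, namely loss of the PtdIns4P sensor PH(FAPP1) from the plasma membrane.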